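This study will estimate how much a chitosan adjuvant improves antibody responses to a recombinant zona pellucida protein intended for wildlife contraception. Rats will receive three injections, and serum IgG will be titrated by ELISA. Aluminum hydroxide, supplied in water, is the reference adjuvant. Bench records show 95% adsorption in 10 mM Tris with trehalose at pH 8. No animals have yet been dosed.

**Reference formulation.** The bench buffer will not be adopted on binding alone. Alum with little salt can adsorb well but immunize weakly, which would inflate chitosan's advantage. We will calculate final ionic strength as half the sum of each ion's concentration times its squared charge, allowing for the water in the gel stock. The default reference will contain 140 mM NaCl, 5 mM Tris and 2% sucrose at pH 8.

**Quality checks.** Adsorption, conformational antibody binding and settling will be recorded after standardized mixing and holding. Moderately reduced adsorption, around three quarters, will not disqualify a candidate.

**Selection.** Because the benefit of salt is not established across antigens, a preliminary stage will test the reference with and without NaCl. Each version will carry 0.3, 3 and 30 µg of protein at one aluminum dose. The stronger log IgG response across doses will determine the benchmark.

**Main analysis.** After each injection, we will report geometric mean titer ratios with confidence intervals for chitosan against the benchmark, and for the benchmark against protein alone.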